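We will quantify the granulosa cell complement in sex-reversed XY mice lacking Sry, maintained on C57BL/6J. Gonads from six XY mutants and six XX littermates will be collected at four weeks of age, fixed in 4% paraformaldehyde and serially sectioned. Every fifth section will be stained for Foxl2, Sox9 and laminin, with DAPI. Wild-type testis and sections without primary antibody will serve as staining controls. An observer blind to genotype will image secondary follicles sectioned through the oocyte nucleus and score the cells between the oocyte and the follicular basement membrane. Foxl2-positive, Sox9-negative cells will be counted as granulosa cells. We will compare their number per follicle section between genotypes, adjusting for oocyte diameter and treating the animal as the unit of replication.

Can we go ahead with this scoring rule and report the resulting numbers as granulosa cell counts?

The main question for this rule is whether a cell could meet it and still be something other than a granulosa cell. Foxl2 alone would leave room for doubt, because some ovarian stromal and theca cells also express it. Here, however, cells are scored only between the oocyte and the basement membrane of a secondary follicle. Theca, stroma and vessels lie outside that boundary, and laminin shows the boundary directly. Position and marker therefore support the same identification.

The XY genotype raises the possibility of Sertoli-like cells within follicles, particularly on C57BL/6J, a background sensitive to disturbances of sex determination. That sensitivity favors ovarian development, though, and without Sry the supporting cells are expected to follow the granulosa pathway. Any that later switched toward a Sertoli identity should gain Sox9 or lose Foxl2, and the rule would exclude them. Wild-type testis shows that the Sox9 stain works, so a negative result is interpretable, while the sections without primary antibody address autofluorescence and secondary antibody background. XY granulosa cells might differ functionally from XX cells, but counting them makes no claim that they function equally well.

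The sampling also fits the comparison. Requiring the oocyte nucleus keeps sections reasonably near the follicle center and, with every fifth section used, makes repeated scoring of one follicle unlikely at ordinary section thicknesses. Adjusting for oocyte diameter helps separate a difference in cell number from a difference in growth stage. XY ovaries may well contain fewer follicles, which would distort a count per ovary used as a measure of follicle composition, but does not bias the proposed count in that way. Blinding protects the scoring, and treating the animal as the replicate prevents numerous follicles from inflating the sample size. Six animals per group may leave a small difference unresolved, but that has no bearing on cell identity.

Yes, go ahead with the rule as written. I am confident that the cells it selects can be called granulosa cells, and the numbers can be reported as you have defined them, as granulosa cells per secondary follicle section.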